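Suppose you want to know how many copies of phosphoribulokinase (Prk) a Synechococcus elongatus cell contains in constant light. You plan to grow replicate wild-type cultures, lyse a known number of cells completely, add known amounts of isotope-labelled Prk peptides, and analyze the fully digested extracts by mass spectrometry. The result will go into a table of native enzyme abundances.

**1. When would a Prk count from this organism need adjusting before it could be called native?**

It would need adjusting if it came from a strain with a scarless C-terminal mNeonGreen-3xFLAG tag on Prk. In constant light, that fusion is about half as abundant as Prk in wild type. You would divide the count by a measured tagged-to-wild-type ratio, or provisionally double it if the line were fully segregated and markerless.

**2. Does that apply to this experiment?**

No. These cultures are wild type, so nothing has been inserted at the gene. The isotope labels are on standards added after lysis and cannot affect how much Prk the cells contained. Doubling would overstate the answer twofold.

**3. How should you calculate the table entry?**

Multiply each peptide's light-to-heavy signal ratio by the moles of its standard, and combine the peptide estimates to obtain moles of Prk. Multiply by Avogadro's number and divide by the number of cells in the digest. Report the mean and spread across cultures as the native abundance, with no tag correction.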